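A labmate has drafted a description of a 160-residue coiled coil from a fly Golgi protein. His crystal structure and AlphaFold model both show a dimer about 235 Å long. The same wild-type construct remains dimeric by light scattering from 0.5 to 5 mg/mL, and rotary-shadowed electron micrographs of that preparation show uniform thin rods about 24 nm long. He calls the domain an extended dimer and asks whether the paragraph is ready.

Compare the independently observed length with that of a continuous helix: 160 residues at 1.5 Å each gives 240 Å, matching his micrographs. When a crystal and a prediction are backed only by mass, the chains might really be hairpins in a half-length four-helix dimer, and solution X-ray scattering is needed to measure length and thickness. Here the dimeric protein has already been seen at full length outside the lattice, whereas hairpins would reach only about 12 nm. His reading is sound, and the paragraph can go forward with the micrographs cited.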